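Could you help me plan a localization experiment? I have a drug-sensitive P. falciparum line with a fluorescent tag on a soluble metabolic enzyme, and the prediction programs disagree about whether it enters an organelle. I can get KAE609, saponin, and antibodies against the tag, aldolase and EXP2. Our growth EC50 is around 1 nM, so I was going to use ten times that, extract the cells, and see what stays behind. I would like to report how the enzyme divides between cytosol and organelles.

The main change I would make is to rest your answer on 1 µM KAE609. By inhibiting PfATP4, the drug lets cholesterol build up in the parasite plasma membrane, which saponin can then open. A growth EC50 does not tell you how thoroughly that happens. Even at 100 nM, with aldolase fully released, another cytosolic protein can stay partly behind, and you would count it as organellar.

1. Synchronize the culture and use it at 30–34 hours after invasion, in normal-sodium medium. Rings and low-sodium-adapted parasites cannot be relied on to become permeable.
2. Test your saponin lot. It must release aldolase from treated trophozoites and leave it in vehicle controls.
3. Give matched aliquots of about ten million infected cells vehicle, 100 nM or 1 µM drug for two hours. If possible, include a line expressing a purely cytosolic version of the enzyme.
4. Add saponin straight to 0.05% without removing the drug, and wash twice with PBS.
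5. Dissolve the pellets in 2% SDS, load equal parasite equivalents, and probe with all three antibodies.
6. Check that EXP2 stays and aldolase goes. Leftover aldolase should send you back to staging and saponin before you increase the dose. The cytosolic version must also disappear completely.
7. Calculate retention as (tag/EXP2 after drug) ÷ (tag/EXP2 after vehicle).
8. Blot for soluble luminal markers, because EXP2 says nothing about organelle integrity. Also image unfixed, extracted parasites on poly-lysine within about 15 minutes, with organelle markers, to locate what remains.

Total loss supports a cytosolic enzyme, whereas signal surviving 1 µM suggests an organellar or membrane-associated pool. If the two drug doses disagree, add more doses and look for a plateau before reporting a percentage. These controls matter because 1 µM is a starting point drawn from a single enzyme's tagged isoforms, and the minimum sufficient dose is unknown.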